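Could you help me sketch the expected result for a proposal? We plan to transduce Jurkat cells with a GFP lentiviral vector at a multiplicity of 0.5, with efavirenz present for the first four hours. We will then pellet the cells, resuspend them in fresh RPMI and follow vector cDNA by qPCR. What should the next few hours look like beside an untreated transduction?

The shape depends on whether taking an inhibitor out of the medium restores activity inside the cell. Reversible binding doesn't guarantee that. Cells may keep some of the compound, and the stalled machinery may deteriorate while it waits.

Your paused particles might seem poised for a burst, but a close relative of your experiment argues otherwise. In 293T cells, cDNA synthesis stays suppressed after four hours of 10 μM nevirapine and a medium change. The reason is unknown, and even a model allowing for particle decay predicts too much recovery. With efavirenz in Jurkat cells this is only a suspicion, but a sampling schedule built around a burst could end before much DNA appears.

I would draw a flat or slowly rising line, shallower than the untreated culture's initial rise, with late products further behind than early ones. Label it provisional, and propose to measure the recovery.

For that, run untreated, pulsed and continuously treated cultures, all pelleted and resuspended alike. Assay early and late cDNA at resuspension, hourly afterward and the next day, and scale everything to one untreated reference. Only a rise above the continuously treated culture counts as a restart, and the next-day sample should show whether synthesis was postponed or lost.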